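An algal physiologist would naturally assume that cells with a healthy dark-adapted fluorescence ratio are photosynthesising. After long storage, however, the ratio can persist with no measurable electron transport. It describes the potential of the remaining machinery without asking that machinery to work under light.

Likewise, circular DNA that stays with the protein ring cohesin through cold salt washes seems fully loaded. Yet an unfinished intermediate holds on too, and takes prolonged warm salt to dislodge. In each case, the test is easier to pass than the process is to complete.

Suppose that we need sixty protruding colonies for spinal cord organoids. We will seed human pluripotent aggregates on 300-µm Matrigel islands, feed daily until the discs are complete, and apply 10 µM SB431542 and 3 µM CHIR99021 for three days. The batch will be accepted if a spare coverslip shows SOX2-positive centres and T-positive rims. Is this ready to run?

Acceptance rests on a stage short of the goal, and samples that stall beyond that stage will pass alongside those that finish. Radial staining corresponds to the fluorescence ratio or the cold wash, and protrusion to electron flow or completed loading. We could approve a batch containing hardly any of the colonies we need.

Here the preparation must change as well as the test. Islands induced at confluence mostly make domes, although their markers usually segregate correctly. Crowding may disturb the forces needed for protrusion, but this is unproven. Inspect the afternoon after seeding, and induce when most islands are at least about half covered with matrix still exposed. If they have filled, reseed with fewer cells. Accept the batch on day-three confocal side views showing a localised protrusion above a flat base.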